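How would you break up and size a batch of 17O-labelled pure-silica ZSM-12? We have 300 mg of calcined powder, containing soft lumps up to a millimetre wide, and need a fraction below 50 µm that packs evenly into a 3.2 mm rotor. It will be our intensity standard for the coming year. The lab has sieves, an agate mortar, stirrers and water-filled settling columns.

Some of those tools would immerse an isotope standard in a liquid containing the same element. Wherever the two can trade atoms through reversible reactions, the standard's composition shifts, although its structure may survive.

Here, slurrying or settling could replace framework 17O with ordinary oxygen. A depleted standard carrying its old value would make every unknown seem more enriched than it is.

Being hydrophobic doesn't protect pure-silica zeolites: several exchange with liquid water within hours, and by roughly 10–50% after a week's stirring. I suspect that ZSM-12 exchanges too, though I can't give a rate. Crush the lumps gently in the mortar, sieve them dry, and store the powder sealed. If any gets wet, dry it and recalibrate its mass-normalised 17O intensity against a known standard, since diffraction cannot certify enrichment.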